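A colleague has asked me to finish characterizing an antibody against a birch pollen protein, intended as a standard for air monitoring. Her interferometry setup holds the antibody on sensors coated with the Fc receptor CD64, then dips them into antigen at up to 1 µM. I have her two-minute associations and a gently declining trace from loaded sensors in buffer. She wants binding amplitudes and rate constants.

Normally I would subtract the buffer trace, or divide by its remaining fraction, but both corrections assume that occupied and empty antibodies leave the receptor at one speed. For some antibodies, antigen accelerates the exit. Her reference would then understate the loss, and an apparent plateau could conceal continued binding.

My first job is therefore a longer exposure. On an Fc receptor, five to ten minutes can be enough, provided I go well beyond the flat region. I will put identically loaded sensors into 1 µM pollen protein, a control protein and buffer, and also expose an unrelated antibody to the pollen protein. The warning sign is a raw trace dropping faster than the buffer trace only where antibody and antigen match.

Should that appear, I will fix the antibody covalently on amine-reactive sensors and take amplitudes and rates from there. Otherwise, her ordinary referencing is reasonable. Evidence for this behavior on Fc receptors is sparse and its mechanism is unsettled, so I will let this pair's own controls decide.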